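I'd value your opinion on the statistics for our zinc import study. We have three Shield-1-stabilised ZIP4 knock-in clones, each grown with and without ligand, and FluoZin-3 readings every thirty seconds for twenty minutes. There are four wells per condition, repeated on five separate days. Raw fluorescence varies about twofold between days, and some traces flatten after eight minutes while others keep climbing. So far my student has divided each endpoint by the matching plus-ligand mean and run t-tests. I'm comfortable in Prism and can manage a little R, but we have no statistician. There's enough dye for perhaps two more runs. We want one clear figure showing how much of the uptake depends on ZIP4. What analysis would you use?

I'd use the initial uptake rate, and analyse its logarithm with comparisons paired within each day. Endpoints mix influx with dye saturation, buffering and efflux, which probably explains the differently shaped traces. Dividing by the plus-ligand mean also hides the control's variability, and treating wells as replicates overstates your precision.

For each well, subtract the cell-free background, divide by the pre-zinc baseline if you have one, and fit a line over an early window, perhaps the first three to five minutes. Choose one window that looks linear across conditions before comparing them. Average the four wells, leaving one rate per clone, condition and day, then calculate log(minus-ligand rate/plus-ligand rate). This cancels the multiplicative day effect.

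In Prism, average the three clones' log ratios within each day and run a one-sample t-test against zero on those five values. Back-transform the mean and its 95% confidence limits, and report 100 × (1 − ratio) as the percentage of uptake lost without Shield-1. That conclusion applies to these three clones, so show that they agree. A mixed model in R is mainly worthwhile if you have missing data. If rates approach zero, use paired differences instead of logs.

That ratio also cancels any defect shared by both conditions, so you'd underestimate ZIP4's contribution if the tag impairs it or Shield-1 only partly stabilises it. To check, spend the remaining dye running parental cells with and without Shield-1 alongside the clones, plus a ZIP4 knockout if you have one. Divide each clone's plus-ligand rate by the parent's. Near one, your comparison stands. If it's low, report both ratios: their product is the fraction of normal uptake remaining, provided Shield-1 doesn't affect the parent. Two runs will give only a rough estimate.

Finish those runs with zinc and pyrithione to get maximum fluorescence, which tells you whether the plateaus are dye saturation. Destabilised ZIP4 is rarely removed completely, so blot for what remains, beside the parent and with an antibody against ZIP4 itself. Describe your percentage as Shield-1-dependent uptake, probably a lower bound on ZIP4's contribution.

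For the figure, put representative mean traces, including the parent's, on the left with the fitting window shaded. On the right, plot percentage loss for each clone with one dot per day, beside the overall estimate and interval.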